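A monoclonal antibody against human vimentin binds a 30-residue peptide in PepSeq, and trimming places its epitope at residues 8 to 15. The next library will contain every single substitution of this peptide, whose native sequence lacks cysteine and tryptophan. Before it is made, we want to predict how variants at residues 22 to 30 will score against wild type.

The parent has no cysteine, so any introduced cysteine stands alone. Dimerisation might suggest an avidity gain, but Z derives from barcode counts, which reflect the whole peptide's recovery as well as epitope affinity. Distant residues can therefore matter, and their direction must come from observation. Predict lower enrichment for cysteine, and potentially large shifts either way, without amino acid trends, for other replacements. The evidence covers few antibodies and the mechanism is untested, so check across your flanking positions: retained signal = median(cysteine-variant Z / wild-type Z). Expect a value below one.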